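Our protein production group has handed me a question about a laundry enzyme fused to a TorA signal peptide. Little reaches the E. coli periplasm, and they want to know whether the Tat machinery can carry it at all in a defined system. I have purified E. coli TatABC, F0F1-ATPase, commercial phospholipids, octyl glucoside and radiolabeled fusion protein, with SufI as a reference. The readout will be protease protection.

With only these ingredients, even good cargo would look untransportable, because reconstituted Tat also needs the glycolipid MPIase. I will supply it, purified from E. coli, in liposomes holding 25% MPIase and 25% dioleoylglycerol relative to phospholipid. Fusing these with four times as much proteoliposome phospholipid leaves roughly 5% of each. That means freezing, thawing and sonicating three times, then extruding. My score is protected protein over input, including uncleaved fusion, as processing may be absent. The evidence covers few substrates, so I will test both proteins with and without MPIase.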